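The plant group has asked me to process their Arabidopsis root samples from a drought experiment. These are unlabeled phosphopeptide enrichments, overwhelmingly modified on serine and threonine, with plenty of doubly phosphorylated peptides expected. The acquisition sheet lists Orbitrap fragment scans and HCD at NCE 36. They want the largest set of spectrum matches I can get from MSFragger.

Collisions this energetic strip off most phosphates, whatever the organism. Keeping variable phosphate, even alongside mass offsets, therefore adds poorly supported candidates and costs matches. I will drop it entirely and use labile mode, with offsets of 0, 79.96633, 159.93266 and 239.89899 on S/T/Y, delta mass localization and a −18.01056 fragment remainder. The summed offsets will catch the multiply phosphorylated peptides. I expect about a seventh more matches than a combined search would give, but the margin in plants is uncertain, so I will try both on one run at 1% FDR.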